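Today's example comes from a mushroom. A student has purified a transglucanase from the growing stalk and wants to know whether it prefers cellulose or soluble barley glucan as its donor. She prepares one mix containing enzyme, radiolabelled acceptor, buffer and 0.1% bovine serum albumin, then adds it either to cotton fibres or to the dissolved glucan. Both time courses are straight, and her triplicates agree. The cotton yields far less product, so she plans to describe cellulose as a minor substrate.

One of her donors is a solid, and she has only 0.1% albumin, or BSA, to cover its surface. An enzyme that sticks to a fibre probably reaches very few chains, while the same enzyme in solution moves freely. The suppressed rate can still be perfectly linear and reproducible.

So, above all, she should titrate BSA on both donors, at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), always using about 20 µl of mix per 20 mg of cotton. If only the cotton responds, think of a surface effect. If both respond, think of general stabilisation. Were she limited to one concentration, I would suggest 3%.

Next she measures what the cotton holds back. At each BSA level, she leaves enzyme on the fibres overnight in a humid box without acceptor, elutes in buffer for about six hours, and assays the eluate on barley glucan. She divides that activity by the activity of enzyme handled identically without cotton. If this recovery climbs with BSA, adsorption is a good explanation.

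Now she can compare donors, using and reporting the lowest concentration that gives nearly maximal activity on cotton. While the ratio is still moving with BSA, she cannot call it a preference.

Three smaller jobs remain. She should repeat the titration on cotton pretreated with 6 M NaOH and report both forms, since accessibility can matter about tenfold. Hemicellulose coatings can also mask the fibres. She should fix and state the temperature, because the donors may have different optima. And she should test any supposed activator on top of high BSA, since any protein might merely block sticking.

This advice rests on one plant enzyme, and the mechanism is unproven, so her own curves must decide the dose. Even her best ratio will not establish intrinsic specificity or tell us what happens in a living wall.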